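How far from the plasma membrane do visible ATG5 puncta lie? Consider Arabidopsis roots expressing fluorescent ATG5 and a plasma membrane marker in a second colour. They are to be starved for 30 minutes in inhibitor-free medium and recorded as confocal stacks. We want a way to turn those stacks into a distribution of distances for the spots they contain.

Measure the distances directly from the images. Concentrated ATG5 produces a spot with centre p, and the marker traces a surface of points s. With channels aligned and voxels calibrated, the distance is therefore the smallest value of |p − s|.

Fractionation becomes necessary when absent spots are taken to mean failed recruitment, since ATG5 in starved roots given phenylarsine oxide looks diffuse yet still pellets with membranes. Our expression uses only visible spots and infers nothing from diffuse signal. Calculate it for every punctum and report the distribution for each root.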